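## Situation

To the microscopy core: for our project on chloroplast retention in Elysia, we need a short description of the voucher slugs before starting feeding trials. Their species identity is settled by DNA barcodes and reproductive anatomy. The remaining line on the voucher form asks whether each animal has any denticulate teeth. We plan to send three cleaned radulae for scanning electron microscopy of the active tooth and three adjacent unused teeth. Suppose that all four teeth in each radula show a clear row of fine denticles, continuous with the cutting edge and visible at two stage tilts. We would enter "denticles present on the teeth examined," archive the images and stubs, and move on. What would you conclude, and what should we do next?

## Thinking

The form asks whether each animal has any denticulate teeth, so one real example per animal answers it. What I need to decide is whether anything could make a smooth tooth look denticulate in these images.

Could I be looking at leftover tissue, dried salt or coating grain? I would expect those to be scattered over the tooth and probably the stub as well. These features form a clear row, continuous with the cutting edge, on all four teeth of each radula. Deposits explain that poorly. Charging or an overlapping edge might mimic serration from one direction, but the row persists at two tilts, so I can let that go too.

The active tooth differs from its neighbors in having been used, and chipping could roughen its edge. Yet the three unused teeth show the same structure, which rules out feeding damage as its source. All the teeth did share the cleaning treatment. Still, I would expect harsh cleaning to pit, thin or erase fine structures, and I cannot see it plausibly carving an orderly row along twelve cutting edges.

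I also know that tooth form can vary with age and diet in some sacoglossans, and adjacent teeth sample only a short period of growth. That would matter if the entry claimed that every tooth is denticulate, or that the trait will persist through the feeding trials. It claims neither. Smooth teeth elsewhere on the ribbon could not undo the ones observed. Nor does the identification depend on this character, since barcodes and reproductive anatomy have already settled it, and nothing is being inferred about chloroplast retention.

None of my alternatives survives, and more imaging would not change the entry. Given the images described, I would be very confident that all three animals have denticulate teeth. I would tell the group to enter "denticles present on the teeth examined" for each voucher, archive the images and stubs, and start the feeding trials as planned.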